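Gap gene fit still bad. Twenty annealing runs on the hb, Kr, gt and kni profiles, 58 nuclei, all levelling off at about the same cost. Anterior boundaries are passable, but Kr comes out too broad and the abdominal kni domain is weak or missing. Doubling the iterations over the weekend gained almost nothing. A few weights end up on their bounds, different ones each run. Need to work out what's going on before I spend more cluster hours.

My best bet is that the model or cost function is the limit. Twenty runs reaching the same cost with the same defects, and no gain from doubling, argue against too little annealing. Different weights hitting bounds suggests poorly constrained parameters, so widening everything is unlikely to help.

The two defects may be one problem. Kni helps set the posterior Kr boundary, so weak kni would let Kr spread. I'll check the inputs first: is Cad present and correctly oriented to activate abdominal kni, is Tll confined to the posterior pole, and does maternal Hb start low in the abdomen? Missing activation or misplaced repression would remove kni in every run.

Next is the cost. If kni has a lower amplitude or fewer observations, plain least squares can sacrifice it cheaply. I'll split the residuals by gene, position and time, and rescale the profiles to comparable peaks if needed. After that comes registration, since averaging misaligned embryos broadens domains and flattens peaks. Comparing the means with single embryos will show whether they need realigning.

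The quickest discriminating test runs locally. I'll fit kni alone, with all its regulators clamped to their measured profiles, then do the same for Kr. If kni still fails, the inputs, data or regulatory function can't produce that domain, and plotting each regulator's contribution across the abdomen should show why. If both fit, the trouble lies in the weighting or the coupled search, so I'll seed a short full fit with those parameters and upweight kni. If that beats the old solutions under the original cost, the annealer was at fault after all, and the starting temperature and move sizes need attention.

Failing that, I'll fit synthetic data from a published gap gene circuit to test the code, then constrain the weights to their known signs. No more full batches until a short run produces abdominal kni.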